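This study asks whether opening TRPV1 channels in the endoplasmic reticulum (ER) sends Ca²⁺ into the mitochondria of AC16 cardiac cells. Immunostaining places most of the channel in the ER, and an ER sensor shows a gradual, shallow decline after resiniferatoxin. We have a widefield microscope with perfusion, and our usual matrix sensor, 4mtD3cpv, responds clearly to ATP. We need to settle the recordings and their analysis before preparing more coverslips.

A slow ER leak competes with reuptake by SERCA pumps, so it may barely lift matrix Ca²⁺ above its resting level of roughly 0.1 µM. The ratiometric sensor 4mtD3cpv (Kd about 0.6 µM) can miss that rise while reporting ATP responses well. We will therefore use mito-R-GECO1 (Kd about 0.14 µM), giving up the ratio's resistance to artifacts to gain sensitivity.

1. We will transfect 48 hours ahead and image through RFP filters every 5 seconds at room temperature, in Ca²⁺-free buffer with 1 mM EGTA.
2. We will titrate resiniferatoxin up to 10 µM against the ER sensor, because nanomolar doses may not activate the internal channels.
3. We will record a baseline, add agonist and follow the first several minutes. We will not preincubate, since by 30 minutes ER–mitochondria contacts can decrease and the rise can become a fall.
4. Each run will end with 1 µM ionomycin to confirm a working sensor and remaining stores.
5. After background subtraction, we will calculate (F − F₀)/F₀ per cell, with F₀ as baseline fluorescence. We will compare this with time-matched vehicle and report the fraction responding.
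6. Separate coverslips will receive 100 µM ATP as a positive control. Specificity controls will be TRPV1 knockdown and pretreatment with 10 µM 5′-iodoresiniferatoxin. We will also test this antagonist alone, since it can lower the matrix signal.
7. We will measure matrix pH in parallel, because alkalinization brightens R-GECO1.

We will accept a negative result only after confirming ER release under the same conditions, and will describe it as no detectable transfer. A flat cytosolic Fura-2 trace will not count as failed stimulation.

Support for this sensor choice is narrow and does not exclude a pH effect, so we will run both sensors on sister coverslips. Ionomycin peaks will not be quantified, because mito-R-GECO1 may saturate.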